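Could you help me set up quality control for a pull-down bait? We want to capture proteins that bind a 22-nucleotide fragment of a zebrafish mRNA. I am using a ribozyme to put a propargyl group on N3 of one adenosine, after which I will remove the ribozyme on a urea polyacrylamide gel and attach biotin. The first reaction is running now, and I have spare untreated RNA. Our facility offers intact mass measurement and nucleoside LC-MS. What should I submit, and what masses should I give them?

Tell the facility to expect the untreated mass plus 28.03 Da for your gel-purified bait. Simply adding a propargyl group puts the target 10 Da too high and could make you discard good material.

Alkylation at N3 lets water attack C2 and open the six-membered ring. The resulting formamide then loses its formyl group, leaving a stable aminoimidazole that still carries the alkyne. For propargyl, this appears essentially complete after denaturing gel purification.

1. Save some crude reaction before loading the gel. Submit it with the purified bait and the untreated RNA.

2. List three shifts from the untreated mass: +38.02 Da for the intact adduct, +56.03 Da for the formamide and +28.03 Da for the deformylated product.

3. Compare the spectra, expecting +38 in the crude sample and +28 after the gel. That drop points to ring opening with deformylation, so do not assign it to dimethylation, formylation or alkyne damage.

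4. Run a small copper-catalysed click reaction with biotin azide and look for a gel shift against unclicked RNA. If it shifts, biotinylate the rest.

5. If doubt remains, digest a portion to nucleosides and request positive-mode LC-MS. Extract m/z 296.13 for the deformylated product, 324.13 for the formamide and 306.12 for the intact adduct. The product seems to absorb weakly at 260 nm and can co-elute with guanosine, so the UV trace may show only a smaller adenosine peak. If 306.12 persists, compare its retention time with standards of the stable N1, N6 and 2′-O isomers.

Should you later make methyl or allyl control baits, allow for all three forms, because those adducts convert only partly.

The pathway is inferred from short RNAs, and neither its rate nor the responsible purification step is known. If you change the cleanup, search for all three masses again.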